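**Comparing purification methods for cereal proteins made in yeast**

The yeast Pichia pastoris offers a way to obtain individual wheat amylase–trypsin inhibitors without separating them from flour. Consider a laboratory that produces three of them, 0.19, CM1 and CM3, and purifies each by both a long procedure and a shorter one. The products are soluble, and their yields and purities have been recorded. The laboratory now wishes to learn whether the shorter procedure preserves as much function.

A family name is an unreliable guide to the activity of a recombinant subunit. All three Pichia products can be soluble yet inhibit neither α-amylase nor trypsin, and CM3 from human cells shares this shortcoming. Either assay may thus compare zero with zero. The reason is unresolved, and insect amylase is no assured remedy.

The target should be chosen from evidence on the same subunit in the same host. For human-cell CM3, that evidence, though sparse, points to α-glucosidase. For Pichia products, this enzyme is only a candidate and must be qualified for each protein.

1. Bring all samples into one buffer, removing or matching Tris, imidazole, glycerol and sugars.
2. Prepare about 0.1 U/mL yeast α-glucosidase in 100 mM phosphate, pH 6.8, and verify that rates are linear.
3. Combine 50 µL each of enzyme and inhibitor dilution for 10–15 minutes at 37 °C.
4. Introduce 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, keeping the final concentration around Km or lower. Record absorbance at 405 nm for 20 minutes.
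5. Correct for wells lacking enzyme and compute I = 1 − (rate with protein / rate with matched buffer).
6. Require dose-dependent inhibition by fresh protein, inhibition by acarbose, and none from a mock Pichia purification. Choose working concentrations from this pilot.
7. Express relative activity as 100 × IC50(long procedure) / IC50(short procedure). Where inhibition stays under 50%, substitute 100 × I(short) / I(long) at a single dose on the roughly proportional part of the curve.

A protein that fails the pilot should be tried against another α-glucosidase. It may be intact and simply lack this activity, so its structure is assessed independently, for instance by circular dichroism. Amylase assays remain suitable for native wheat preparations and for recombinant material demonstrated to inhibit amylase.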